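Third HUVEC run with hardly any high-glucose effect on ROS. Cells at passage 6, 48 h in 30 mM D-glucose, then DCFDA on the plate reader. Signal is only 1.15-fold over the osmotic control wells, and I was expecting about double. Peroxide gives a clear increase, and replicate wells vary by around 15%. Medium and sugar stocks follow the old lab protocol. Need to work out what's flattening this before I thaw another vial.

My best bet is that the baseline is already stressed or the glucose contrast is smaller than I think, so I'll check the old protocol first. If it uses high-glucose DMEM, the controls already see 25 mM. I want about 5.5 mM basal glucose, with 24.5 mM added D-glucose or mannitol. A glucose reading on each medium will settle that.

If the recipe holds up, these come next:

1. The osmotic control may be raising ROS itself. I'll compare it with untreated wells and confirm which sugar it contains. L-glucose isn't metabolized but shares D-glucose's chemical reactivity, so it could mask a real effect. That's uncertain in HUVECs, so I'll run fresh equimolar mannitol alongside it. If both glucoses read above mannitol, osmolarity alone doesn't explain the rise.
2. Background may be compressing the ratio, which a strong peroxide response can hide. I'll load 10 µM dye for 30 minutes without serum or phenol red, wash, and subtract cell-free dye blanks.
3. The response may fade during loading, so I'll keep each treatment's sugars in the loading and reading buffers.
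4. High glucose may leave fewer cells, so I'll normalize to Hoechst or protein.

One plate of the current cells, with fresh stocks and six wells per condition, covers all four. With 15% scatter, 1.15-fold is hard to resolve, and doubling may be optimistic. If it stays flat, I'll thaw passage 2 to 4 cells and try MitoSOX by flow cytometry.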